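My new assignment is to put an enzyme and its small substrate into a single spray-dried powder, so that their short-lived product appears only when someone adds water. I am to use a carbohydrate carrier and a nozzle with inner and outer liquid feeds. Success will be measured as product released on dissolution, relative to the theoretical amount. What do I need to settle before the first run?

The number I will measure comes from two things surviving the dryer: usable substrate, which sets the ceiling, and active enzyme, which converts it. My instinct is to tuck the enzyme inside, but that considers only the second.

For alliinase and alliin in maltodextrin at equal flows, that instinct sacrifices more than a fifth of the allicin, because usable alliin is lost. Feeding the enzyme outside gives the theoretical amount. So channel assignment is my first decision.

I can't assume the same benefit for another pair or carrier, and an enzyme that suffers at droplet surfaces might really need cover. I'll dissolve a sample of my first batch, allow the reaction to finish and compare the product with theory. If it's low, I'll add fresh enzyme. A rise means that substrate was left waiting for active enzyme, whereas no rise means that the usable substrate has gone.

My first run will have substrate in the inner line and enzyme in the outer, each at 2.5 mL/min, with a tenth as much enzyme as substrate by weight.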